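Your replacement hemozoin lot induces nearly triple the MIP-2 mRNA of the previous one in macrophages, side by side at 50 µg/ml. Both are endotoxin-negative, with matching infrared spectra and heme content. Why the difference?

My best bet is that the new lot has smaller crystals. Infrared spectra and heme content confirm the chemistry and the amount, but not size. Rapid, unstirred acidification or hotter annealing favors aggregated nanocrystals, which can induce more chemokine mRNA per microgram in mouse macrophages, probably because they present more surface.

These are the causes I would consider, likeliest first:

- The lots may differ in primary crystal size or shape. Compare them by scanning electron microscopy, measuring at least 100 crystals each. Parasite crystals are about 0.5 to 1 µm, whereas nanocrystals are nearer 0.1 µm and give broad powder diffraction peaks. The old lot could also be oversized and weak. Don't correct by surface area, since the response changes far less than area does.
- The older lot may have clumped during storage or drying. Bath sonicate both identically for 5 to 10 minutes, inspect them under a microscope, and vortex just before dosing. If the gap closes, dispersion was responsible.
- One lot may carry more loosely bound or amorphous heme, which a total heme assay would miss. Wash an aliquot of each in 0.1 M sodium bicarbonate at about pH 9 until the washes are colorless, rinse with water, requantify and retest.
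- The new lot could contain a stimulant that endotoxin testing misses, such as bacterial lipopeptide. Test its particle-free supernatant, and use TLR2 blockade if suspicion remains, since contaminants can stay bound to crystals.

The quickest first experiment is to sonicate both lots and compare them at 12.5, 25, 50 and 100 µg/ml, with supernatant controls, while sending samples for microscopy. Parallel, shifted curves would fit a difference in effective dose. Sample at two times, say 2 and 6 hours, because MIP-2 mRNA is transient and crystal size, settling or uptake can move its peak. Threefold is only about 1.6 PCR cycles, so confirm it by ELISA too.

If the sizes differ and you are modeling malaria pigment, use a parasite-sized lot. The weaker lot isn't necessarily closer in activity to natural pigment, which carries lipids and can be more stimulatory, so check that at equal heme doses. If the sizes match, choose a dose of the new lot that matches your earlier response. Either way, keep some old material as a reference, and reserve enough of one lot to finish the study.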